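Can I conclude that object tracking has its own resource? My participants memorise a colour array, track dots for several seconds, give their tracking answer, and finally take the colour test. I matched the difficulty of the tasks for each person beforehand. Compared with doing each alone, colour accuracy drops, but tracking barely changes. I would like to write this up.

You cannot conclude that yet. Your colours must survive the entire tracking task, which participants may favour, so memory can absorb the whole cost. Matching difficulty and taking the tracking answer first do not prevent this.

Rerun it with the colours and target cues appearing together. After the motion, display both probes at once, and only then reveal which one randomly selected question needs answering. Compare each task with its own single-task baseline on identical displays. If both decline, they interfere mutually, although the competition could lie in encoding.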